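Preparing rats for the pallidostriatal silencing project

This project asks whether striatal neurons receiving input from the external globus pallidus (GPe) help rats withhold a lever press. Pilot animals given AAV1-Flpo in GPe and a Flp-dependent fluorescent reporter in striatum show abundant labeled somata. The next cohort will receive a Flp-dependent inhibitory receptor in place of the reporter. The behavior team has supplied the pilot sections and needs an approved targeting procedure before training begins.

Establish transport direction before approving the cohort. AAV1 also travels retrogradely, so silencing could affect cells selected for projecting to GPe. This preparation appears to favor recipients despite that massive projection, but results differ among labs, so verify it locally.

1. Inject AAV1-Flpo at 7 × 10^12 vg/mL into GPe, starting 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface. Match the planned cohort so the validation applies.
2. One week later, inject the reporter 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep. Allow more than two weeks for expression.
3. Give comparison rats 5% FluoroGold at the GPe site at least four days before perfusion. This reveals the retrograde pattern, which should be about even across matrix and striosomes.
4. Label GPe axons separately. Expect boutons roughly fivefold denser in matrix. Confirm VGAT rather than VGluT1 or VGluT2, because motor cortical and thalamic axons share this preference.
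5. Outline striosomes by mu-opioid receptor staining. Pair each with equal adjacent matrix inside the reporter's spread, so exposure is comparable.
6. Count somata and calculate matrix/(matrix + striosome) per rat. This is the deciding comparison. Values near FluoroGold's suggest retrograde labeling and should halt approval. A strong shift toward the boutons supports transsynaptic labeling.
7. Report (1 − viral fraction)/(1 − tracer fraction) as a rough contamination ceiling. It treats all labeled striosomal cells as retrograde, assuming that retrograde AAV1 samples like FluoroGold and the reporter works equally in both compartments.
8. Confirm that a constitutive reporter with the same capsid labels striosomes, because viral preference for matrix could imitate success.
9. To prove input to individual cells, record optogenetic responses with a cesium chloride internal solution. Potassium chloride can miss over half the responders, probably because the synapses are distal.
10. If the checks pass, approve silencing of "putative GPe recipients." Revalidate any new pathway, where retrograde labeling may be substantial.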